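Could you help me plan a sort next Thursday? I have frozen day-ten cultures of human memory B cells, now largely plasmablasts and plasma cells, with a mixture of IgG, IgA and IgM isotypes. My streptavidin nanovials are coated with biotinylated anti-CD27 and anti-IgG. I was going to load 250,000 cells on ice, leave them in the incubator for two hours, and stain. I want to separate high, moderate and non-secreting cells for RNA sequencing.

Make two changes: add soluble anti-IgG before loading, and cut the warm incubation to 30 minutes. While your cells are crowded together with the nanovials, even the little IgG released on ice can label particles holding non-secretors. It will not wash off, so those cells would enter the wrong sequencing group. Two hours of capture could also saturate the nanovials and merge your high and moderate groups.

1. Thaw the cells, remove dead cells and debris on a density gradient, then wash and chill.
2. Suspend 250,000 cells in 50 µL and add about 1.4 µg of anti-human IgG in 5 µL, giving 25 µg/mL. Use unconjugated antibody, because a biotinylated one could attach to the streptavidin.
3. Without washing, add this suspension to about 350,000 concentrated nanovials. Pipette throughout the pellet for 30 seconds on ice.
4. Add 1 mL of cold, biotin-free medium and leave the tube undisturbed on ice for one hour.
5. Catch the nanovials on a 20 µm strainer and rinse twice with 1 mL of cold buffer. This removes loose cells and the blocker, which would otherwise compete for your real signal.
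6. Invert the strainer, flush with 2 mL into a buffer-precoated tube, and spin at 300 × g for five minutes at 4 °C.
7. Resuspend in warm medium without blocker. Rotate at 10 rpm for 30 minutes at 37 °C.
8. Stain on ice for captured IgG, viability, and surface IgM and IgA.

Use the IgM and IgA cells as internal negatives, comparing them and the empty nanovials with nanovials that never saw cells. Their 90th percentile is a workable cutoff, though it passes 10% of them by definition.

Evidence for the size of the benefit is limited, particularly after thawing. Before Thursday, load one aliquot with blocker and one without. Look for dimmer negatives and a preserved bright population.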